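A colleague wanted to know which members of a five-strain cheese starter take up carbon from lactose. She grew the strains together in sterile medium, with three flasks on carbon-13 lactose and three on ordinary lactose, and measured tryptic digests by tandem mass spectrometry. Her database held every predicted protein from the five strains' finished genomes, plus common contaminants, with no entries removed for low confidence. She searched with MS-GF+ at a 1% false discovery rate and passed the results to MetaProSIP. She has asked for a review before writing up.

Keep the database as it is, and go ahead with the usual analysis.

An unfiltered list of predictions would be a concern if they were de novo peptide sequences read from the spectra, as happens when no matching genomes are available. Such a list contains wrong variants with the same mass as real peptides. Having been fitted to the very spectra being searched, these can outscore the correct sequences and beat the decoys too. The remedy in that case is to filter before searching, starting at a Casanovo score above 0.99.

Her predictions, however, come from finished genomes of every strain in the flasks. No entry was shaped by her spectra, so that source of competition is absent and ordinary decoy control is appropriate. There is no de novo cutoff to tune, and pruning the proteins would risk removing real ones.

She can finish as follows.

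1. Retain the tryptic search and its 1% threshold. Cleavage should stay enabled because the entries are whole proteins.
2. Use the identifications from the ordinary lactose flasks as references for locating labeled peptides, since heavily labeled forms are poorly identified directly.
3. Take the relative isotope abundance and labeling ratio of each peptide from MetaProSIP, and confirm that the controls sit near the natural carbon-13 abundance of 1.1%.
4. Map peptides to strains, treating leucine and isoleucine as identical. Report shared peptides at their lowest common ancestor.
5. Summarize incorporation for each strain from several peptides seen in replicate flasks, and show the variation between flasks.

The write-up should mention that a strain can acquire label from a neighbor's fermentation products as well as from lactose itself. Her search is sound and does not need repeating.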